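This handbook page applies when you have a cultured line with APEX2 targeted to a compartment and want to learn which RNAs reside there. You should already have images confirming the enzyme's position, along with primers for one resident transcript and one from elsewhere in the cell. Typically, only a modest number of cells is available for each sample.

1. Load cells with 5 mM biotin-aniline for 30 minutes at 37°C. This choice matters most, because the familiar 0.5 mM protein dose recovers less RNA. The probe alone is well tolerated.
2. Do not swap in 5 mM biotin-phenol, because it captures considerably more RNA from outside the compartment.
3. Pulse with 1 mM peroxide for 10 seconds. Brief exposure is sufficient, and the complete reaction harms cells.
4. Wash three times in 10 mM ascorbate, 10 mM azide and 5 mM Trolox to stop labeling. Extract promptly, remove DNA with DNase and enrich on streptavidin.
5. On first use, include a 0.5 mM biotin-aniline sample, since support for the higher dose is limited to HEK293T cells. Retain 5 mM if RT-qPCR shows better resident recovery and an undiminished resident-to-distant ratio.
6. For sites exposed to cytosol, sequence a matched cytosolic enzyme control to account for passing RNA. Set the cutoff by ROC analysis and verify discoveries by single-molecule FISH.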